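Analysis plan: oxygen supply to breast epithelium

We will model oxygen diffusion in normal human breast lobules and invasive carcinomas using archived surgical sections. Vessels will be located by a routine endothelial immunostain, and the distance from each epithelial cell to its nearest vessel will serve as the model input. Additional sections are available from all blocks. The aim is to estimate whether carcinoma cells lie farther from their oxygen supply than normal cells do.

Missed vessels lengthen apparent diffusion distances. Lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor, while carcinoma vessels show CD31 and little CD36, so conventional staining can make normal lobules look falsely short of oxygen.

Because findings vary among laboratories, we will first co-stain several sections of each tissue for CD31, CD36 and laminin. CD36-only profiles will qualify if laminin encloses them and they show a lumen, single-file erythrocytes or continuity with CD31-positive vessels. If CD31 captures nearly all vessels, we will retain it. Otherwise, we will first try measuring distances to validated vessels bearing either marker.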